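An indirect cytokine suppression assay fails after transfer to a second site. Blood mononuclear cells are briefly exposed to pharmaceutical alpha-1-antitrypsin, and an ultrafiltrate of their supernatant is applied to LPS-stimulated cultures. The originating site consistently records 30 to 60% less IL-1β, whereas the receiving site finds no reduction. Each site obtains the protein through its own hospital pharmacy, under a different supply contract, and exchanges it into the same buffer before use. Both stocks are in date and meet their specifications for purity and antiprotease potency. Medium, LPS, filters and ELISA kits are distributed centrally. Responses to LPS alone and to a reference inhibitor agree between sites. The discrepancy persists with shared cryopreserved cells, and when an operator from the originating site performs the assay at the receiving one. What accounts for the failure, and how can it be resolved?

Most likely the two pharmacies supply different alpha-1-antitrypsin products, and the receiving site's has little free thiol at its single cysteine, Cys232. Cells, operator, shared reagents and readout are largely accounted for, leaving the protein as the main unmatched input.

Cys232 is often disulfide-capped. A reducing step in manufacture, as used for Zemaira, should free it, whereas buffer exchange does not, and purity and potency tests miss the difference. Suppression in this assay tracks the free thiol, so expect little or none from thiol-poor products such as Prolastin. Assuming the filter retains the 52 kDa protein, the suppressor is something smaller. A small thiol is plausible, but unproven.

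Compare manufacturer and lot records, and run a fluorimetric thiol assay on both buffer-exchanged stocks and their fresh, serum-free ultrafiltrates. Then swap unopened vials and test both stocks at both sites, blinded, with shared cells and equal protein concentrations.

- If activity follows the stock, supply both sites centrally with the active lot. Test further lots to learn whether the difference is specific to the brand or the batch.
- If activity follows the site, exchange prepared protein and finished ultrafiltrates to locate the failing step. Check reconstitution, storage, completeness of buffer exchange and centrifuge settings. Centrally prepared aliquots are the fallback.

Once an active stock is identified, a few controls will show what it contributes.

- Test whether Cys232 is responsible by selectively blocking it in the active stock and reducing the inactive one, removing the reagents afterwards. If activity is unchanged, consider cleaved, oxidised or polymerised forms, bound peptides or lipids, and co-purified proteins.
- Prepare an ultrafiltrate from protein incubated without cells, alongside one from cells without protein. Both should be inactive. Activity in the former indicates material already present in, or shed by, the product. Activity only when both are present indicates cellular processing or an induced mediator.
- Test the filtrates for intact antitrypsin to exclude membrane leakage, and check IL-1β spike recovery to exclude ELISA interference.
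- Compare active and inactive filtrates by LC-MS, then test candidate fractions by depletion and add-back. Mixing the two filtrates will show whether the inactive one contains something that opposes suppression.

Write the manufacturer and lot into the protocol, reserve enough for the study, and qualify each new lot by free thiol content and in this bioassay against a retained reference. Until other products reproduce the effect, report it as a property of that preparation in this assay.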